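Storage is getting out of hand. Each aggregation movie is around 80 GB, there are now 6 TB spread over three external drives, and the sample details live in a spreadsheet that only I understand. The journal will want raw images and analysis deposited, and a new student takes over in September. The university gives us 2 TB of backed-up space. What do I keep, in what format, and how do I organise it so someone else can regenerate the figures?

Keep the untouched raw movies behind every reported result, including replicates and controls, along with calibrations, code, manual annotations and measurement tables. Delete intermediates that a script can recreate, and log technical failures before discarding them. Your 6 TB is about 75 movies, so the paper's share may fit in the university space. Ask IT about cold storage for the rest, or buy two 12 TB drives and keep them in separate buildings. Make a second copy and verify checksums before reorganising anything.

For sharing, I would use losslessly compressed OME-TIFF, which opens in Fiji and often saves a third to a half of the space. OME-Zarr is better if you work in Python or need to browse movies remotely. Convert one first and check that pixel values, scale and timestamps survive. Keep the vendor originals in the archive.

Give each movie a permanent ID, such as 20250314_003, and use four folders: raw (read-only), metadata, code and results. Turn the spreadsheet into a CSV with one row per movie, covering ID, file path, protein batch, concentration, buffer, dye, temperature, acquisition settings, replicate, figure panel and any exclusion reason. Explain each column in a README, and turn any colour coding into words.

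Put the code in Git with pinned software versions. Have one pipeline turn movies into measurement tables and one script per figure read those tables, so that replotting never requires downloading terabytes.

Deposit the images in the BioImage Archive, which is free and handles large datasets. Contact them now, because the upload can take days or weeks. Put the code and tables on Zenodo for a DOI, and link the two records.

Before September, ask a colleague to rebuild one figure from a raw movie using only the README, and fix wherever they get stuck. Make sure the storage belongs to the lab, so access outlasts your account.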